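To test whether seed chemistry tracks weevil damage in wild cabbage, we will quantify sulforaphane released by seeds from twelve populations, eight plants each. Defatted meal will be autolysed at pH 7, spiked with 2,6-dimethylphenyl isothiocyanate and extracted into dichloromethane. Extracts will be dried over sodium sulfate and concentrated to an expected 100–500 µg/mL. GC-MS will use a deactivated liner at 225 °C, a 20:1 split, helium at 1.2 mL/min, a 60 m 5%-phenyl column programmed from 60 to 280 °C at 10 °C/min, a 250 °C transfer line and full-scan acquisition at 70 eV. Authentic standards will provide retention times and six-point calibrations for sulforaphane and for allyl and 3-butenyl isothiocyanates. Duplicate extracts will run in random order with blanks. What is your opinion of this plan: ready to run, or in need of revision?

Let's follow sulforaphane from seed to detector and look for a loss that tidy duplicates and clean blanks would conceal. During autolysis, specifier proteins can divert glucoraphanin toward the nitrile. Neutral pH favors the isothiocyanate, however, and we want the amount released, so remaining differences are part of the biology. Dichloromethane extracts sulforaphane well, and gentle concentration should lose little of it. The expected concentrations should also be adequate for full-scan detection with a 20:1 split.

The hot instrument is more troubling. Sulforaphane carries a sulfoxide that can undergo thermal elimination, losing methanesulfenic acid to leave 3-butenyl isothiocyanate. A 225 °C inlet can drive that reaction, and a long passage through a 60 m column gives it further opportunity. The deactivated liner and split injection help, but deactivation cannot stop a reaction that needs only heat. Our aromatic internal standard has no sulfoxide, so it would look healthy throughout.

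Would calibration rescue us? It would if standards and extracts lost the same fraction, but residual oil and other seed material can change vaporization and breakdown in the inlet. We could get smooth curves from clean standards and still have biases that differ among populations, faithfully repeated in duplicates. Worse, wild cabbage makes genuine 3-butenyl isothiocyanate from gluconapin, often in amounts that vary greatly among populations. The breakdown product formed in the inlet has the same retention time and spectrum, so it would pass as an expected constituent, as it would in a mixed standard. We could then misjudge sulforaphane and link weevil damage to the wrong compound.

I would revise the plan in one respect: quantify sulforaphane by liquid chromatography, with UV or mass detection, using an aliquot exchanged into acetonitrile and calibrated against the authentic standard. I am confident that some breakdown would occur in this GC method, although its extent is uncertain. The risk of distorting our main measurement justifies the change, and the GC butenyl values remain possible overestimates.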